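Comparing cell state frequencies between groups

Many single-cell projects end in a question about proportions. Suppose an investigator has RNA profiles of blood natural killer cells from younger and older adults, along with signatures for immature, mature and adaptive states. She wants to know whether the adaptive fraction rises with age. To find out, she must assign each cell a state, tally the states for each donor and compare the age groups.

The comparison depends chiefly on the assignments. Choosing the highest standard module score can funnel related states into a single category, hiding or distorting an age effect. Standard scores use binned controls, which are a poor match for the most expressed markers. Each signature thus carries a separate offset, even without shared genes, and recruiting more donors cannot remove it.

The appropriate default is Adjusted Neighborhood Scoring. Natural killer cells from both age groups are pooled so that all donors share the same controls. Genes are arranged by mean log-normalized expression, and markers among the highest 50 are omitted. For each signature, its own genes are withdrawn, and every marker is allotted the block of 100 adjacent genes whose average lies nearest its mean. Within a cell, the score is the average amount by which markers exceed their blocks' mean expression. The highest score determines the state.

Counting should wait until the scores have been checked for overall means near zero and for different winners in independently recognized subsets. The resulting fractions remain relative to this pool of cells and cannot alone establish that adaptive cells are present.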